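**Handout: What does an empty structure mean?**

Seeing antibody fragments only on detached subunits of the HIV envelope protein, a microscopist might decide that they break the protein apart. More probably, their site is tucked away in the closed assembly, so only stray subunits can bind. A more open assembly can carry the fragments and stay whole.

A cytometrist can be fooled too. The receptor Siglec-1 attaches to sugars on its own cell surface, and one high-affinity antibody consequently undercounts it. An enzyme that removes the sugars raises the count with no need for new receptor.

Both measurements depend on how much of the target is exposed.

**Exercise**

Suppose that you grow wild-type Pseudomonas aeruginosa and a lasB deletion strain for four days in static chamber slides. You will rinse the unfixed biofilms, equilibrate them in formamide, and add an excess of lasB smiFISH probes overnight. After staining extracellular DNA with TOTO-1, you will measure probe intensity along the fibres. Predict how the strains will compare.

**Solution**

The probe must find a molecule that is already engaged with another. When a resident partner blocks the site, even abundant, tightly binding probe may fail. Here lasB mRNA is the target, and extracellular DNA is the counterpart of the adjacent subunits or the sugars. Wild-type fibres will look much like those of the deletion strain, inviting the false conclusion that neither carries the transcript.

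To separate the strains, relieve the DNA's shielding before hybridisation. Sugars can be stripped while the cell remains, but this mask is the very structure being imaged, so digestion must be partial. Test 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C. Wild-type fibres should label clearly at 0.05–0.1 mg/mL, though they start to break at the top dose. Give both strains the lowest dose that yields clear wild-type signal on continuous fibres.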